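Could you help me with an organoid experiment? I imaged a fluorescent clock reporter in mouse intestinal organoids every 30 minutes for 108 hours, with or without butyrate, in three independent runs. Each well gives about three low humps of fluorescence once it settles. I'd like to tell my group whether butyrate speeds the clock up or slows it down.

With so few humps, a change in their shape can pass for a change in speed. Troughs could show significant shortening while falling edges show significant lengthening, so I would measure period five ways.

1. Remove spikes and the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. Keep hours 24 to 96.
2. For each well, fit y = A·exp(−kt)·cos(2πt/τ + φ) to get the period τ. Also take the mean spacing of peaks, of troughs, of upward mean-crossings, and of downward mean-crossings.
3. Test butyrate against control separately for each measure, using 10,000 label shuffles within runs. Multiply the p-values by five.
4. Show your group all five differences, since their average would conceal any disagreement.

If the signs match, give the direction and range, even if some miss significance. An effect in just one measure is tentative. If significant results point both ways, tell them the question is unresolved.

Evidence on how often this happens is thin, and no measure is known to be best, so check with longer imaging or another reporter.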